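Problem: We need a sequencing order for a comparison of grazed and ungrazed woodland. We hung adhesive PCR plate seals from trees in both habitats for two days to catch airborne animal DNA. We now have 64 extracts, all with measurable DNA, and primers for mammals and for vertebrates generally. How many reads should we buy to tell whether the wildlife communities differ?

Check first: Amplify a few extracts with each primer pair and run a gel before ordering libraries. Plate seals tend to give several off-target bands instead of one product of the expected length. Measurable DNA is no assurance of usable vertebrate template.

If you see multiple bands: Do not count on changing kits, altering lysis time, skipping swabbing or removing inhibitors. The pattern tends to persist, and what such products would yield in species is unknown.

Remedy: Resample with dry sterile cotton gauze and extract with DNeasy Blood & Tissue. Hang more than twelve 7.5 cm squares per site for two days, store at −20°C, and lyse each whole for one hour without beads. Change both collector and kit as needed, since substituting paraffin gauze or another kit can cost about half the taxa or more. Order sequencing once the bands are clean, then compare habitats using wild taxa only.

Limits: This advice has little testing across habitats, so confirm amplification on a few cotton collectors before repeating the whole survey.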